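A marker earns its reputation in the few settings where someone has looked, and elsewhere it may label additional cells. In the worm C. elegans, the rab-3 promoter is used to restrict gene silencing to neurons, but it can become active in the intestine as adults age. A lifespan effect assigned to neurons may thus belong partly or wholly to the gut. Whatever is selected by mistake contributes its properties under the target's name.

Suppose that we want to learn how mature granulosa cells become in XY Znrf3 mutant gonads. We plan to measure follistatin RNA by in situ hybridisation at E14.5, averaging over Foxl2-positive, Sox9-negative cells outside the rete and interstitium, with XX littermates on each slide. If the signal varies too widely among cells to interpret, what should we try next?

The cells are again chosen by a marker outside its familiar setting, so check membership before adjusting the probe. Foxl2 corresponds to the promoter, the mutation to ageing, and supporting-like cells to the gut. These cells expand in the mutant, express Foxl2 and appear to spread into the poles despite their usual confinement near the rete. They inflate the granulosa pool, and their expression could be misread as uneven granulosa maturation. Whereas worm gut is recognisable by anatomy, no known marker cleanly distinguishes these cells.

1. Add Pax8, with a cutoff based on negative-control background, since Foxl2-rich supporting-like cells stain weakly.
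2. Measure the signal separately in Pax8-positive cells and Pax8-negative candidates.
3. Treat both groups as provisional until single-cell RNA sequencing with stage-matched XX and XY controls confirms the types, then assess maturity within the granulosa cluster.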